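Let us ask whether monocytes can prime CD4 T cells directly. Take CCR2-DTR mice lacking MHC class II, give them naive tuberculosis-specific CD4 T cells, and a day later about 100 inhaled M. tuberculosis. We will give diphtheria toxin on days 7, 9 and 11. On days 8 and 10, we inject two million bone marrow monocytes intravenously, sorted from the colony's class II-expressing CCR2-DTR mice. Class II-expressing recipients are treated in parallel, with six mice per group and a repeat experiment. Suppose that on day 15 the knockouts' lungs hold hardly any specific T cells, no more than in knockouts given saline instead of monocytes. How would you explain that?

Depletion followed by add-back normally uses wild-type donor cells. It works because mouse cells are highly resistant to diphtheria toxin, so the replacements survive while the receptor-bearing host cells die. Your donors lack that property. They are CCR2-DTR mice, and their monocytes are exactly the cells that express the receptor.

The cells injected on day 8 will meet toxin on day 9, and those injected on day 10 will meet it on day 11, quite apart from any residual toxin at transfer. Each batch gets about a day to enter the lung, acquire bacteria, reach the node and sustain contact with naive T cells. Some might downregulate CCR2 as they differentiate, but probably too few and too late to provide a rescue. Your monocyte and saline groups are therefore likely to be nearly equivalent.

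Naive CD4 cells also lose some fitness without class II contact, which could weaken responses in the knockouts over this period. That is a secondary concern, since it would not explain a failed rescue in the class II-expressing recipients, where I also expect a poor response.

I would attribute the result to toxin killing the transferred monocytes, so it cannot tell you whether they prime CD4 cells directly. Repeat it with congenically marked, class II-expressing monocytes from donors lacking the DTR transgene, and confirm that they and the bacteria reach the nodes. If those cells restore priming in class II-expressing recipients but not in knockouts that retain responsive T cells, you would have evidence that monocytes deliver antigen while other cells must present it.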